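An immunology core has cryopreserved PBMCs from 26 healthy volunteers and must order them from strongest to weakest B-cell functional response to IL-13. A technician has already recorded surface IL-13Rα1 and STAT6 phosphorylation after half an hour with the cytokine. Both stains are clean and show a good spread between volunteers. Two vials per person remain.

Let F be a volunteer's amount of full-length IL-13Rα1 and T the amount of its truncated isoform, IL-13Rα1-LOR1a. Surface staining reports F + T. Both forms also feed STAT6 phosphorylation. Later gene induction, however, depends mainly on F and is opposed by T. Since T/F differs between people, neither existing measurement reliably orders them by function. The score must come from a downstream product, such as CD23.

CD23 in culture reflects what remains of a variable, declining starting level, plus induction. An untreated culture of equal age estimates that remainder, giving:

Score = % CD23-positive with IL-13 − % CD23-positive without it.

Accordingly, negatively select B cells, culture them for about 24 hours with 0 or 20 ng/mL IL-13, and score live CD19-positive cells. Use a lower dose if a pilot approaches complete positivity. Rank on this score, and verify the extremes with the last vials.

Keep phosphorylation as a second axis, where a high signal with a low score suggests a downstream defect. Human evidence remains modest, so check T/F in such volunteers by isoform-specific RT-qPCR at the CD23 time point.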